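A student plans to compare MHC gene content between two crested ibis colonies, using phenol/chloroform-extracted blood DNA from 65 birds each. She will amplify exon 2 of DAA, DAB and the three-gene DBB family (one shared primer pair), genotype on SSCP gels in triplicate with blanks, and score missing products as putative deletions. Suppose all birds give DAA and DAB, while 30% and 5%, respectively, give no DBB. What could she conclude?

If the deletion calls proved wrong despite clean blanks and agreeing triplicates, the fault would have to be a reproducible failure to amplify DBB genes that were present. Degraded DNA or residual phenol or haem could cause that. However, every DBB-negative extract yields DAA and DAB, which are similarly short targets, and nucleated avian blood supplies abundant DNA. A much less robust DBB reaction remains possible, but it would tend to give faint or inconsistent bands rather than clean triplicate absences in about 20 birds.

The step those controls cannot see is primer binding at DBB itself. A mismatch would be inherited, reproducible and potentially commoner in one colony. Yet a blank lane requires every DBB copy on both chromosomes to fail, since any one amplifiable copy gives a product. Disabling variants would therefore have to be shared across the family. Gene conversion could spread them, but that is a demanding explanation in a severely bottlenecked species with few haplotypes. Gain and loss of tandem MHC genes is common in birds, so a single inherited deletion is the simpler explanation.

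The shared primers also limit what a positive means. A bird carrying one deletion haplotype, or lacking only some DBB genes, still amplifies. This leaves the contrast intact, but makes the percentages counts of birds with no detectable copy, rather than of carriers.

She could reasonably conclude that the colonies differ in MHC gene content, with putative absence of the whole DBB family in about 20 of 65 birds against 3 of 65. Those birds are most likely homozygous for haplotypes lacking DBB. Under random mating, such haplotypes would have frequencies of roughly 55% and 22%. Independent primers or sequencing across the region in a few negative birds would turn the putative deletion into a demonstrated one.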